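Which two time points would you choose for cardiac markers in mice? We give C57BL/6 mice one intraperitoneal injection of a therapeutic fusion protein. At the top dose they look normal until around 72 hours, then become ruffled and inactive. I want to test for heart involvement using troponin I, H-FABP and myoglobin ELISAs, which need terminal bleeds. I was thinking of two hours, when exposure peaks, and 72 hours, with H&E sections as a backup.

Choose about 24 and 48 hours, plus 6–8 hours if you can afford it. Two hours may precede the injury, and by 72 hours release may have ended although the damage persists. Markers can be high while your mice look perfectly well.

Keep both main times, because results vary between labs: troponin may normalize after 36 hours or still be clearly raised at 48. Check your model with spare mice at 2, 6, 12, 24, 36, 48 and 72 hours, humane endpoints permitting. Shift the 24-hour bleed earlier if signs creep toward it, and add a sick group only after covering the healthy-looking period.

Include identically bled vehicle controls at each time, and avoid cardiac puncture. Look for agreement among markers, but favor troponin, as the others also come from skeletal muscle.

H&E is a poor backup. Like echocardiography, it can look normal despite raised troponin. Put some heart in glutaraldehyde for electron microscopy, including from mice euthanized for illness, and limit any negative claim to the hours you tested.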